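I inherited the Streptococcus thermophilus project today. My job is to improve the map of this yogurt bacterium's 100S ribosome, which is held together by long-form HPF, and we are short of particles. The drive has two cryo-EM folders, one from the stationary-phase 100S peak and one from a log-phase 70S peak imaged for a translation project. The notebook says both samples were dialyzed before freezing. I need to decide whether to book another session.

Going by the folder names, I would skip the 70S images, but they could contain many usable dimers. Ribosomes carrying a two-copy HPF can sediment singly and probably recruit empty partners afterward, even in log-phase material. That isn't established for my species, so I'll look before booking. I'll mark pairs in a few dozen micrographs and check for a recurring 30S–30S interface. If it is there, I'll pick the whole folder, classify those pairs alongside the stationary ones with source tags attached, and combine them if they populate the same classes.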